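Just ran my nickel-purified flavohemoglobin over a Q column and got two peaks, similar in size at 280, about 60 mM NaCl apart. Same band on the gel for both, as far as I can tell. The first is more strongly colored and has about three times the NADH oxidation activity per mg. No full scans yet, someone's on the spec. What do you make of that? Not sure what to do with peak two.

My best bet is the same protein with different cofactor loading: peak one is mostly holoenzyme, and peak two is short of heme, FAD or both. Weaker color points to missing heme, while slower NADH oxidation suggests missing FAD, which is easily lost during purification. Neither would show on a gel.

Keep the peaks separate, cold and dark. While you wait, incubate a little of each with 20 to 50 µM FAD for 30 minutes on ice, then assay against an FAD-only blank. A selective jump in peak two indicates FAD loss. When the spec is free, scan untreated samples from 250 to 700 nm. Compare the Soret to 280 ratios for heme and the shoulder near 460 nm for flavin.

If heme is low, titrate an aliquot with hemin, freshly dissolved in dilute NaOH, in steps of 0.2 equivalents until the sharp Soret band stops growing. Add excess FAD, desalt and reassay. If spectrum and activity match peak one, treat the rest. If not, check for aggregation by gel filtration or clipping by intact mass, or simply carry on with peak one.

Next time, try 0.5 mM ALA at induction and 10 µM FAD in the lysis buffer.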